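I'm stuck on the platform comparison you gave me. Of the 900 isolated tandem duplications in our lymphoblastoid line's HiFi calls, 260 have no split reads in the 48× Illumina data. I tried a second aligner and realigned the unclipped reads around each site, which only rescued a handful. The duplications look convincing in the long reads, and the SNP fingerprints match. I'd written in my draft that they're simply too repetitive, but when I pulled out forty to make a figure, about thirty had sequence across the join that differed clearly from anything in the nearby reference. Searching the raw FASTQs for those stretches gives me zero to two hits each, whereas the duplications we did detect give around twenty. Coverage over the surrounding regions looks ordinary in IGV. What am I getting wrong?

Your draft assumes that missing split reads mean the junction matches the reference. Unsupported duplications often have distinctive junctions that few correctly sequenced Illumina reads cross, so changing aligners won't help much. I'd consider three causes:

1. Most likely, they drop out or are misread during Illumina preparation or sequencing. IGV coverage hides this because it includes noisy reads and other repeat copies. The mechanism is uncertain, so compare GC content, homopolymers and hairpin potential between missed and detected junctions, and try independent PCR-free data.

2. The cultures may carry different subclones despite matching fingerprints, although 260 would be a lot. Check passage histories and look for low HiFi allele fractions.

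3. HiFi errors could mimic distinctive junctions and spoil exact searches. Retry with consensus 25-mers in both orientations.

To classify all 260, build each allele's consensus with 2 kb flanks, backed by at least three closely matching HiFi reads. Calculate the fraction of read-length junction windows that align better once the duplication is added to the reference. Then map the Illumina reads to the alleles and count error-free crossings, using detected duplications as your baseline. A fraction below 0.3 supports "too repetitive", while 0.5 or more with under five reads suggests poor sequencing.

Run junction PCR for about ten on both original DNA preps. Products from both indicate dropout or misreading, while HiFi-only products indicate different cultures. Until then, write "error-free junction reads were depleted in the Illumina data".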